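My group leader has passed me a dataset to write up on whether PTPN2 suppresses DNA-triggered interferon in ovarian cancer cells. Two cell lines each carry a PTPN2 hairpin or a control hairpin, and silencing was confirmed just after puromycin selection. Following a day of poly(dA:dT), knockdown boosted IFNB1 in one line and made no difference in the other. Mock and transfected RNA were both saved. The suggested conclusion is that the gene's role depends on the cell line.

That conclusion assumes silencing lasted in both lines, yet our only measurement predates the transfection. Poly(dA:dT) can restore a silenced transcript partly or fully within a day. If it did so in the second line, we ended up comparing cells with similar PTPN2 expression. Testing controls alone will not help, because their level may never move.

So I will run PTPN2 on the very RNA that gave the IFNB1 values. For each line and treatment, the surviving fraction is R = 2^−(ΔCq_knockdown − ΔCq_control), where ΔCq is PTPN2 Cq minus reference Cq. I will test the hairpin-by-treatment interaction on ΔCq for both genes and plot everything against mock controls to see which group shifted.

Should R approach 1 after transfection, I will call that line inconclusive and request a knockout, which does not rely on RNA interference. Overexpression would test the reverse prediction, a blunted response.

Evidence for such rebound is slim and confined to mRNA, so I would also blot a time course. If the protein stays low throughout, I need another explanation.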